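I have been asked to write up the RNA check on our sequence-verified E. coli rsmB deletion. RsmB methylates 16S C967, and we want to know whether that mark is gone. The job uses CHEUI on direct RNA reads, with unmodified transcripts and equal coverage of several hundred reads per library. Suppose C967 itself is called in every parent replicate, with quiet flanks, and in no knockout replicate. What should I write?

I would distrust a blank if the parent were blank too, as happens at the m5C sites with ELIGOS in at least one wild-type strain. Detection varies from lab to lab, so our own parent is the test that counts. Here the caller is CHEUI, and it would be finding C967 in every parent replicate at the knockout's depth, with no neighbour to blame. The ordinary reading therefore holds. I know the chemistry from RsmB's established activity, since CHEUI cannot identify it. I will write that the knockout loses the C967 signal, as expected from deleting its methyltransferase.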